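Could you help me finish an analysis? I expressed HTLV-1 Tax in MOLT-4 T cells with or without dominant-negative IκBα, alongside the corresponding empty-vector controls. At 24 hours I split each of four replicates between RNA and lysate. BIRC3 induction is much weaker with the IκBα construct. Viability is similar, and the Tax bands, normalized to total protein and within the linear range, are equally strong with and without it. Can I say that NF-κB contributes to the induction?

Most people would start by comparing fold induction directly, and you should do just that. The comparison misleads when NF-κB blockade, whether by drug, IκBα or Tax mutation, destabilizes Tax in T cells, which can happen with its mRNA intact. That effect varies between labs and needs checking each time, but your lysates already show matched protein at harvest. Calculate ΔΔCt against each arm's own control, test the difference across replicates, and show the blot beside it. You can report that NF-κB contributes to BIRC3 induction.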